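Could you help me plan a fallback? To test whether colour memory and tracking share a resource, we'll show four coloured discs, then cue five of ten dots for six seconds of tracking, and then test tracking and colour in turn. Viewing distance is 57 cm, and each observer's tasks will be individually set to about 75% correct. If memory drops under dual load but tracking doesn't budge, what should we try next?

Most people would suspect that tracking was too easy, but at 75% correct it is well clear of ceiling.

I'd look instead at how one task sits wholly inside the other. That arrangement treats them unequally. The outer task has to last through all of the inner one, and observers probably give the inner one priority while it runs. Competition can then register almost entirely in the outer score.

Your colours are on the outside and your dots on the inside. In this design memory reliably suffers while tracking often shows no cost, even when it's calibrated and reported first. You could wrongly decide that tracking is independent of memory.

So the next thing to try is starting and ending the tasks together. Show the colours and target rings at once for about 1.2 seconds. Remove the rings and turn the discs white, leaving them stationary while the dots move. When the motion stops, show both probes: ring one dot, a target on half the trials, and restore the colours, with one changed on half the trials. Only then ask a single, randomly chosen question. Recalibrate on this display, and use it for the single-task blocks too, telling observers which set to ignore. If the tasks interfere mutually, both scores should now fall.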